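The wall switch is off and the MRI room is dark, yet its lighting can still add radio noise to a weak deuterium scan, probably because the power supplies remain energised. Only the breaker gives a trustworthy reference. Whenever a readout is sensitive, a nominal "off" may be far from zero.

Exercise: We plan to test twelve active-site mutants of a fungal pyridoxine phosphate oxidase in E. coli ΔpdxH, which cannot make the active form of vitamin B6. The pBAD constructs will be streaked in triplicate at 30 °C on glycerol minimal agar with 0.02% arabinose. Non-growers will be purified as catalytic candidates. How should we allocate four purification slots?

Solution: The shortlist assumes that a mutation acts like the breaker, when it may resemble the switch. The mechanisms differ, but growth on a trace cofactor is also a sensitive detector, and induction amplifies any surviving activity. The most informative mutants might grow in every replicate and never be purified.

This needs checking for B6, but is known for biotin, where an induced esterase can complement despite losing its catalytic serine. Before booking slots, add 0.2% glycerol plates without arabinose. Score those if wild type grows well and empty vector fails, adding minimal inducer only if wild type requires it. Allocate the slots among mutants that fail there, including those that 0.02% arabinose rescues.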